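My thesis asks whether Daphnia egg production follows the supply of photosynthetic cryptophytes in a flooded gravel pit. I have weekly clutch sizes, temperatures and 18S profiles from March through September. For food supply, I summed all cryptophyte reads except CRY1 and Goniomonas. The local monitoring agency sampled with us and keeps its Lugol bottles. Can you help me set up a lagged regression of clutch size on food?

The choice of food variable matters more than the regression. Your sum may contain many heterotrophs, since cryptophytes without visible chloroplasts appear to be filed under photosynthetic genera even once CRY1 and Goniomonas are gone. They can peak at different times from the algae, shifting your lag or crediting algae with eggs supported by other food.

Borrow the agency's bottles and count cryptophytes with chloroplasts in settling chambers, measuring cells as you go. For each date, calculate biovolume as the sum over taxa of cells per milliliter times mean cell volume. Regress clutch size on that biovolume and temperature, using a few lags chosen beforehand, such as zero, one and two weeks, and allow for autocorrelated errors.

Count the whole season, because a calibration from a few dates will miss changes in the plastidic fraction. The case for hidden heterotrophs rests on little direct evidence, so look for read peaks that lack matching plastidic cells.

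If the bottles prove unusable, call your predictor combined plastidic and aplastidic cryptophyte read share, and draw no conclusion specific to photosynthetic food.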